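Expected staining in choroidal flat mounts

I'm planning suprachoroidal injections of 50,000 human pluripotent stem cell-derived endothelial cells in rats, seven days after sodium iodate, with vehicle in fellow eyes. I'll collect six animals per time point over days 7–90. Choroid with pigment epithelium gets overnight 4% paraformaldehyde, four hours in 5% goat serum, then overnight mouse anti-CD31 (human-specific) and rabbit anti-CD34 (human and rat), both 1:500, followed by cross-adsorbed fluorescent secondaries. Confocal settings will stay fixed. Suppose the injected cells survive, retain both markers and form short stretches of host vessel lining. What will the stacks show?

I picture an injected cell arriving beside a choroid injured a week earlier, among damaged pigment epithelium, macrophages and leaky vessels. It could die or be rejected, but I am supposing that it survives, joins a vessel wall and keeps both markers. Fixation then holds CD31 at its junctions and surface, and CD34 on its membrane. During staining it binds both primaries, while its rat neighbour should bind only anti-CD34.

Could that neighbour look human anyway? The anti-mouse secondary might recognise rat IgG in or around leaky vessels, but cross-adsorption, provided it includes rat, should leave little of that signal. The primary is human-specific. Debris and macrophages may autofluoresce, though usually as granules visible in several channels. To mislead me, background would have to form bright, sharply bounded endothelial outlines in cell-injected eyes while sparing equally injured fellow eyes at the same settings. That seems unlikely.

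Could the human cell be hidden instead? Overnight fixation can reduce antibody access, and melanin will dim deeper planes if the rats are pigmented. However, rat choroid is thin and the primaries have all night to enter. I would expect some loss of deep signal rather than disappearance of every graft, and host CD34 at the same depth shows where the tissue is readable.

I expect the stacks to show a CD34-positive rat vascular network containing occasional short stretches positive for both human CD31 and CD34. These should be continuous with CD34-only vessel on either side and lie within the wall in orthogonal views, probably most often near the injection site. Vehicle eyes should show CD34-positive vessels and some granular background, with no comparable human CD31 segments.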